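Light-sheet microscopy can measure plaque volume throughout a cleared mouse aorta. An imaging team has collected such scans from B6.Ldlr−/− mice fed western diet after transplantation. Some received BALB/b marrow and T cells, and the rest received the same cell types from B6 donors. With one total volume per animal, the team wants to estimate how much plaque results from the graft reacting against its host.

Most people would first subtract the B6 mean from the BALB/b mean. To see what that estimates, consider how each volume arises.

Let M be the mean volume after B6 marrow alone. Switching to BALB/b marrow adds G, the donor effect, since grafts supply plaque macrophages. Extra T cells add T, assumed equal between donors, and their alloreactivity adds A. Marrow alone provokes little alloreactivity, giving these approximate means.

| Donor | Marrow alone | With T cells |
|---|---|---|
| B6 | M | M + T |
| BALB/b | M + G | M + G + T + A |

The first subtraction yields G + A. BALB resistance can apparently make G negative enough that BALB/b plaques are smaller although A is positive. Better imaging cannot separate those terms.

Instead, run all four groups and make the main comparison within BALB/b, which cancels G and leaves T + A. The B6 pair merely checks that T is near zero. The difference between these differences estimates A, tested as the donor-by-T-cell interaction.

Published findings are inconsistent, so check G yourself using the marrow-only column.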